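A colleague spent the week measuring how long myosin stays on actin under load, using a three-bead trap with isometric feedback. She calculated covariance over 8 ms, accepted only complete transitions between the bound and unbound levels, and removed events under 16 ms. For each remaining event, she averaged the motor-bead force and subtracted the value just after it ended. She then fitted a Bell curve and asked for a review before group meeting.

The analysis needs one more step, placed ahead of the 16 ms filter. With feedback running, covariance may briefly climb all the way to its unbound level although myosin has not let go. Her detector would score that as a release, shortening the lifetime and taking the first fragment's baseline under load. Because false releases add to real ones, a false rate half the true rate makes detachment look about 50% faster. The long attachments at high load suffer most, weakening the apparent force dependence.

She should return to the unfiltered candidates and fuse any pair separated by less than 16 ms, twice her window, provided motor-bead force never settles to baseline between them. Nearby long unbound stretches define that level and its noise. Pairs with a force return stay separate. She can then filter, remeasure using the baseline after final release, and refit.

How often these spikes occur is uncertain. She should show both fits and the fraction fused, try other gap limits, and inspect the joins, especially where force is small or feedback is slow.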